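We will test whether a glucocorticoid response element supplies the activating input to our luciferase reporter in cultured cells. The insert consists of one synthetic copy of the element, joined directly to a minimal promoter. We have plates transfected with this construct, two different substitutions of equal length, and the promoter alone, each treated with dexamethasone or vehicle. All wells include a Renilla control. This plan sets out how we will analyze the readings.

Compare the substitutions directly with the intact element, and interpret lost induction as lost activating input.

First divide firefly by Renilla luminescence in each well. For each construct, calculate fold induction as the mean ratio with dexamethasone divided by the mean ratio with vehicle. Compare log fold induction between constructs, using independent transfections as replicates, and report confidence intervals. Inspect the vehicle readings too, since either replacement could accidentally create a binding site.

Substitutions can overstate a site's necessity when it lies within a larger enhancer. Local damage may then disable surrounding sequence that would work if the whole region were removed. That possibility calls for a regional deletion, followed by inversions and neighboring mutations if the results disagree. Our insert, however, is a single element. It has no enhancer remainder to disable and no neighboring repressor site, and deleting it would simply recreate the promoter control.

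If the intact element responds and both mutants behave like that control, we will conclude that this reporter's induction requires the element.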